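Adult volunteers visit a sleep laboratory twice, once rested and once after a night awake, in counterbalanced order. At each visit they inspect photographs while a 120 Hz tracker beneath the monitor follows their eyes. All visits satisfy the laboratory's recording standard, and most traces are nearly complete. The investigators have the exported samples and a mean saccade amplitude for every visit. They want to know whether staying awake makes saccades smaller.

The usual analysis is a paired test on amplitude. Pairing removes stable differences between people, but tracking quality can change between visits, and the test credits any resulting error to sleep.

To see how, note that a 40 ms saccade covers about five samples. Suppose gaps damage a fraction q of saccades, removing an average fraction c of their amplitude. A true mean A is then recorded as approximately `A * (1 - cq)`.

For small losses, let `q = kL`, where L is the percentage of invalid samples. Saccades occupy little of the trace, so k can be large when gaps concentrate around them, and L below 1% need not be harmless. Writing `b = -Ack` and treating it as roughly constant gives:

`recorded change ≈ true change + b * (L_tired - L_rested)`.

The second term survives both pairing and the exclusion cutoff. If sleepiness lowers the eyelids and hides the pupil, the condition causes that term, yet it is still measurement error. We therefore need to estimate b.

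1. Calculate L over the analyzed viewing period of each visit.
2. Compare L between conditions with a signed-rank test, since visits are paired, and plot amplitude against L.
3. Fit `amplitude ~ condition + visit_number + age + sex + (1 | participant)`. The random intercept handles the repeated rows.
4. Refit with L added as a continuous predictor.
5. Present both condition effects and b with confidence intervals, distinguishing a smaller effect from a less certain one.
6. Verify that the conditions share a range of L, without which adjustment cannot help. If a handful of visits dominate, refit without them or use `log(1 + L)`.

The clipping model is an assumption, so let your data indicate its importance. An effect that persists is robust to loss. One that fades cannot be separated from recording quality, although adjustment may have removed real change if L also measures sleepiness.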